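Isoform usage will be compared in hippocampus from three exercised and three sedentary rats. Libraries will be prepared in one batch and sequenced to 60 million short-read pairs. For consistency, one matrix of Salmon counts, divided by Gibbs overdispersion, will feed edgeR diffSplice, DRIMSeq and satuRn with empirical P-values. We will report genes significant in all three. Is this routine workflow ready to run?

Review: One input serves several models, and each holds a veto. Identical preprocessing need not suit different assumptions, and an intersection can be no more sensitive than its weakest member.

SatuRn may find nothing with three replicates, erasing real exercise effects. Division can also degrade its ordering, perhaps through altered transcript shares, while doing little for DRIMSeq's excess false calls. That evidence is mouse-based and not consistent across labs, so for rats it remains a suspicion.

Revise before running. Drop the unanimity rule and report diffSplice on divided counts, using edgeR 4.6 or later and normalising after division. Keep a separate raw matrix for satuRn. Then check the choice with simulated rat data containing known switches, three samples per group. DiffSplice should recover more than the intersection while holding its stated error rate.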